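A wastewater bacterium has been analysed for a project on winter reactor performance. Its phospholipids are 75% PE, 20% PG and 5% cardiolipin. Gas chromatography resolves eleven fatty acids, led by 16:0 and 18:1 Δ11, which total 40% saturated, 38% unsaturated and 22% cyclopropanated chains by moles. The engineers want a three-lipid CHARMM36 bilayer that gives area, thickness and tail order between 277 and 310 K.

Begin with how the data arise. Fatty acid analysis detaches chains from their headgroups and pools them, so each percentage is a share of all chains. If lipid i has mole fraction xᵢ and Nᵢ chains, nᵢ of them in a given class, that class has the share

f = Σxᵢnᵢ/ΣxᵢNᵢ.

Cardiolipin counts with N = 4. Placing palmitoyl at every sn-1 position makes n/N one half for every lipid, so the model is 50% saturated however it is blended. Reaching 40% requires a lipid with fewer saturated chains, such as one with none.

Next, consider what the sum hides. Each class contains different lengths and kink positions, which pack poorly together. A single representative packs more neatly, so even correct fractions can give excess order on cooling. Because a kink disrupts packing more near mid-chain, moving it there can replace the missing disorder. The procedure follows from these two points.

1. Assign all eleven chains to the three classes, including the minor ones.
2. Represent saturated chains with 16:0, unsaturated chains with 18:1 cis-Δ9 in place of native Δ11, and cyclopropanated chains with cy17:0 cis-9,10.
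3. Fit headgroups and classes together. Take 75% POPE, 20% PG with two cy17:0 chains, and 5% cardiolipin with two 16:0, one oleoyl and one cy17:0. A hundred lipids then carry 210 chains, split 85:80:45, within one percentage point of each target.
4. Simulate this mixture and the full composition at several temperatures, with microsecond replicates at 277 K.
5. Compare values and slopes of area, thickness and trans dihedral fraction. Curvature at the cold end indicates ordering, although about 0.02 nm of excess thickness may remain in a good model.

The argument gives the direction of the compensation without fixing its size, and findings differ between laboratories, so the last two steps are essential. It covers structure only, leaving permeability, compressibility and sorting around proteins to the full composition.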